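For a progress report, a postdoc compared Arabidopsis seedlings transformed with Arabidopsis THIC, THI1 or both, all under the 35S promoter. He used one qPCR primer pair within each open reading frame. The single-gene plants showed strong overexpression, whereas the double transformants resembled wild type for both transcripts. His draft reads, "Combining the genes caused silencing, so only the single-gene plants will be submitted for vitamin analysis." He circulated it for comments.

The draft may exclude the best plants. Single-gene lines usually gain little vitamin, while doubles can exceed tenfold the usual free thiamin with unremarkable transcript totals. Limited, indirect evidence suggests that native THIC and even riboswitch-free THI1 are turned down, concealing transgene output. Amplify a transcribed region unique to each construct, confirming that wild type is blank, and quantify thiamin and each of its phosphates separately in seedlings from the same plates. Until then, write, "The double transformants may have active transgenes and substantially elevated thiamin; measurements are pending."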